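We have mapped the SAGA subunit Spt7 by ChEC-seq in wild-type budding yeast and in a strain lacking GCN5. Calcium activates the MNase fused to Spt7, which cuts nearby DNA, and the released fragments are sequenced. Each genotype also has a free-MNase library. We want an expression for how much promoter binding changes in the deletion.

Cleavage reflects enzyme dose, accessibility and binding. A mutation can alter free MNase's expression and cutting, raising its promoter signal k-fold even after depth scaling. Then log2(fusion/control) falls by log2(k), so a doubling mimics halved binding.

If westerns or control tracks differ between genotypes, find a reference within each library. Let U sum the 500 bp upstream of a gene's transcription start, and T the 500 bp centered on its accessible, unbound transcription end. Both share one dose and digestion, which roughly cancel in E = log2(U/T). The change is therefore E(mutant) − E(wild type). Score free MNase separately, checking that its E stays low and similar.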